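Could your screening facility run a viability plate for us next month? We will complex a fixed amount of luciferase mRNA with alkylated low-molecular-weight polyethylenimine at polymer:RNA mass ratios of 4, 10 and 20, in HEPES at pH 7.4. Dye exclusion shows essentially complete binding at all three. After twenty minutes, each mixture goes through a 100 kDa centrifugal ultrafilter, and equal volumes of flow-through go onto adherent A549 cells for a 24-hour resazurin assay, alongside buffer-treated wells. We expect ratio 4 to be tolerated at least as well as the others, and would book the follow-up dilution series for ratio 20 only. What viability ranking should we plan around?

The cells will see only what crosses the filter, so I need to rank the flow-throughs. The mRNA and its complexes should be retained, leaving small, unbound polymer as the likely source of toxicity. Dye exclusion tells me that the RNA is covered, but says nothing about how much polymer is left over. With RNA fixed and binding already complete at ratio 4, further polymer should mostly add to that surplus.

Could alkylation reverse the order? An amphiphilic polyethylenimine can form assemblies too large to pass a 100 kDa membrane, so much of the surplus at ratio 20 might be retained. However, self-assembly ordinarily makes the free concentration level off as more polymer is added, rather than fall. Adsorption to the membrane would likewise shrink the differences, removing proportionally most from the lowest dose. Either could produce a tie, but neither gives me a good reason to expect ratio 4 to be worst. Equal volumes are appropriate, since the question is how much toxic material each formulation leaves in solution.

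The buffer wells need a thought, because the samples will have passed through a device that may release glycerol or other residues. That exposure is shared by all three ratios, so it should not reorder them, but it could shift them all against untreated buffer. I would pass the control HEPES through an identical filter.

I would plan around viability being highest at ratio 4, equal or lower at 10, and equal or lower again at 20. I am fairly confident that the order will not reverse, but much less sure that the differences will be measurable, since all three could sit near the control. Go ahead with the plate and book the dilution series for ratio 20 only.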